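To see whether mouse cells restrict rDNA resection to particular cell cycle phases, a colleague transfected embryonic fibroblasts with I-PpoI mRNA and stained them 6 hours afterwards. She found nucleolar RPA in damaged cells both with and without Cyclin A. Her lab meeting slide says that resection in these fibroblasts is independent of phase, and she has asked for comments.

Repeat the experiment with fixations at 0, 1, 2, 4 and 6 hours before making that claim. Compare the RPA-positive fraction of damaged cells at the first time when both groups have clear, comparable γH2AX and S/G2 RPA exceeds the inactive-nuclease background. In human cells, S/G2 dominates early, but G1 starts catching up at around 4 hours, perhaps through continued cutting. Mouse timing may differ, so she must locate her own window. Her present slide shows only that both groups can accumulate RPA by 6 hours.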